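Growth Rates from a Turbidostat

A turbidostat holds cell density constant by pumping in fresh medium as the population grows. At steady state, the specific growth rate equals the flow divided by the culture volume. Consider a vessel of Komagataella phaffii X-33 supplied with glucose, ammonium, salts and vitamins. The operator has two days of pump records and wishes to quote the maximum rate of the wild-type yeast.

Quoting this dilution rate would risk understating the maximum and would present a mutant as wild type. X-33 makes histidine poorly because of a C557G substitution in His4, so the pump may merely keep pace with histidine synthesis. Supplement the preculture, vessel and reservoir with L-histidine. Begin with 40 mg/L in a 5 g/L glucose medium, and accept the dose once doubling it leaves the steady flow unchanged. Where a wild-type figure is required, run the ancestor Y-11430 (CBS7435), because supplemented X-33 retains more than 70 other mutations from its parent, GS115.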